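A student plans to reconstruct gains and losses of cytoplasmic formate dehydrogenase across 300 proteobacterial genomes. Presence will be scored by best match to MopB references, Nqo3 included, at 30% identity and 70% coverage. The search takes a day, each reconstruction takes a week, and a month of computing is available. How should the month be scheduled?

Every reconstruction will inherit a table in which resemblance stands for function. Such tables acquire false presences when a relative retains the fold without the cofactor, because one lost ligand costs so little in an alignment.

Here, complex I's Nqo3/NuoG can be scored as the enzyme despite having its own references. False presences could hide real losses and make the enzyme look ancestral. Repeating the reconstruction would only repeat the error.

The first week should therefore go to verifying the metal ligand in all hits, regardless of score. Align them with characterized members of both families, find the ligand column from an enzyme structure, and require cysteine or selenocysteine. Exclude well-aligned sequences that lack it, and leave fragments unresolved. Rebuild the presence table, then spend two weeks on reconstructions, one with the unresolved candidates and one without.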